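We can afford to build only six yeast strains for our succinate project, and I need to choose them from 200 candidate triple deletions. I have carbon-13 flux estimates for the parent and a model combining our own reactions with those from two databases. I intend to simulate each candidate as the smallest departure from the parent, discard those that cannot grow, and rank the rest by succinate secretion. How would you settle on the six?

Your shortlist depends on how you define departure. Summing absolute or squared flux changes makes each source's arbitrary coefficient scaling a hidden weight, which could make you discard viable strains.

Use metabolite turnover, where that scaling cancels. Convert reversible reactions into nonnegative pairs, then compute tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ from coefficients S and fluxes v for each intracellular metabolite. For each candidate, minimize Σₘ|tₘ − tₘ(parent)| at steady state, within bounds, with its deleted reactions shut. Rank the growing candidates by their lowest succinate secretion at that optimum, and test the top six in culture.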